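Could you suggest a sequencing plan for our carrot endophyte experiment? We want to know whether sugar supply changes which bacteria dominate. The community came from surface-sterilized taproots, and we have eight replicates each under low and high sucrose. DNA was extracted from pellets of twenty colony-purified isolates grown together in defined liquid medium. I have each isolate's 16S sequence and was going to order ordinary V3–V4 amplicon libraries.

Ordinary V3–V4 libraries suit this experiment.

Endophyte sequencing runs into trouble when DNA is extracted from the plant itself. General 16S primers then copy chloroplast and mitochondrial rRNA genes, which can take nearly all the reads. Such samples call for chloroplast-discriminating primers, size selection and, if a pilot still shows abundant host, blocking oligos. Success differs among labs, so you would need that pilot if you later sampled roots directly.

Your DNA, however, came from purified isolates in defined medium. There are no carrot organelles to exclude, so proceed as usual.

1. Align the primers with your twenty reference sequences. Check for mismatches, and group any isolates that are identical across V3–V4, since the reads cannot separate them.

2. Amplify all sixteen extracts with a high-fidelity polymerase, equal template amounts and as few cycles as give enough product. Include an extraction blank and a no-template control. A known mixture of the isolates' DNA will help reveal uneven amplification.

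3. Clean the products with beads, index them, and pool them in equal amounts. Sequence both sucrose treatments together, using one region and protocol throughout, because primer choice strongly affects apparent composition.

4. Quality-filter the reads, merge the pairs, remove chimeras, and match the resulting variants to your references. Confirm that nearly all reads belong to your isolates, and compare anything unexpected with the controls.

5. Plot rarefaction curves and choose a common depth at which they have flattened. Allow for normal filtering losses when ordering reads. You need no extra allowance for host DNA.

6. Compare the treatments at that depth using weighted UniFrac and PERMANOVA, with each independent culture as a replicate. Check whether the groups differ in dispersion, then plot each isolate's relative abundance to see which ones dominate, remembering that 16S copy number affects their shares.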